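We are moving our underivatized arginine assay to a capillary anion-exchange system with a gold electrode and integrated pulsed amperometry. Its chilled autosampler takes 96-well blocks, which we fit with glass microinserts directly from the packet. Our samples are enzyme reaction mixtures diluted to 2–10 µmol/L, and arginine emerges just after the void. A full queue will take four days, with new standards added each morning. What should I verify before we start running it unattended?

Check whether the inserts add signal while they wait. Although adsorptive loss is the usual worry, unwashed glass can produce a growing peak that co-elutes with arginine, and each morning's standards will miss that growth. Fill glass and polypropylene inserts with pure water, then inject some immediately and others after four chilled days. Express each peak as apparent arginine, b. It could reach micromolar levels, but your own inserts must settle that. For under 5% bias, samples must exceed 20b, so your lowest require b below 0.1 µmol/L. Use polypropylene throughout unless the glass passes.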